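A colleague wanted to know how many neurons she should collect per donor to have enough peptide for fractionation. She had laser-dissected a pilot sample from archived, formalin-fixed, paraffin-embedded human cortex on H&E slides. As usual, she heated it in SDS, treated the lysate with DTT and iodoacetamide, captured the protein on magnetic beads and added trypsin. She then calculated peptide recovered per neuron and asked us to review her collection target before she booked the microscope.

H&E lysates can give up to 80% less peptide when they are reduced and alkylated before clean-up, probably because of eosin. Her target could therefore consume five times the tissue she needs. Later washes cannot be trusted to undo the loss.

She should repeat the pilot with the SP3 bead clean-up first. After extraction without DTT or iodoacetamide, she should add 200 µg of beads and 2.5 volumes of acetonitrile, shake for 10 minutes, and wash twice with 70% ethanol and once with acetonitrile. With the beads in 80 µL of 50 mM ammonium bicarbonate, she can then reduce (10 mM DTT, 50 °C), cool and alkylate (20 mM iodoacetamide, 22 °C, dark), allowing 45 minutes for each reaction. Digestion and peptide clean-up follow.

The evidence is limited, so she should try both orders on spare stained and unstained sections from several donors, measuring peptides fluorometrically. For equal tissue amounts, washing first should bring stained yield close to unstained. Her target is then the peptide required divided by the new yield per neuron.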